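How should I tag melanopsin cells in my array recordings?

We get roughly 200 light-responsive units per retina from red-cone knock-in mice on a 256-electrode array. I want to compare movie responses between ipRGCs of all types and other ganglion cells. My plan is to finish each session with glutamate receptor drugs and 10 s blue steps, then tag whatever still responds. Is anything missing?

Best answer: You could miss about two thirds, because weak melanopsin currents probably need synaptic drive to affect spiking. Before the drugs, interleave 10 s melanopsin-high and melanopsin-low steps, matched for both cone opsins and both saturating rods. Tag units that fire more to the high spectrum late in the step or afterward (p < 0.0025) without a matching onset increase. Then run blockade and **accept units passing either test**, since the groups barely overlap. Experience elsewhere is mixed, so treat tags as putative and measure false positives in melanopsin knockouts.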